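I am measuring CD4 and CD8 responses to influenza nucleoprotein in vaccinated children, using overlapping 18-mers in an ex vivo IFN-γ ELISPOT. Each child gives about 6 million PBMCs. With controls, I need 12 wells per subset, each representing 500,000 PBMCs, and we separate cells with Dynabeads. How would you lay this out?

Put the whole sample through one anti-CD8 separation, since two depletions would fill only half your wells. Plate the captured cells, beads and all, across 12 wells at 3.3 µg/ml per peptide. They need no added presenting cells and roughly match CD4-depleted PBMCs. Spread the unbound cells across 12 CD4 wells at 0.33 µg/ml, a dose that could miss CD8 responses. Capturing the CD4 cells instead, or giving them the higher dose, may cost about two thirds of their spots. That estimate is tentative, so pilot the separation and doses in known responders.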